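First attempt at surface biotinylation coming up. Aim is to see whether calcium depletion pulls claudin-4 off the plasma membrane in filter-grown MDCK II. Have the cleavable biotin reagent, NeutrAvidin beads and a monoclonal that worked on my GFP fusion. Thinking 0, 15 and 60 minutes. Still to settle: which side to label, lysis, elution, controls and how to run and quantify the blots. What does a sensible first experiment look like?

Label both sides after depletion, because opened junctions would otherwise increase reagent access and mask losses. Use duplicate filters at your three times in calcium-free medium with 2 mM EGTA, plus 60-minute calcium-replete and no-biotin controls.

Chill, label with fresh 0.5 mg/ml reagent in PBS for 30 minutes on ice, and quench with 100 mM glycine. Lyse in RIPA without reductant, save 10% as input, and bind equal protein to 50 µl beads for two hours. Wash four times and elute in sample buffer with 100 mM DTT for 30 minutes at 37 °C.

Run 15% gels and compare unsaturated eluate/input ratios with time zero. GAPDH should be absent from eluates.

First check that your monoclonal detects endogenous canine claudin-4, using an uncut gradient blot. Expect about 20 kDa, but some claudin oligomers survive SDS, so test any strong higher band by knockdown. Claudins label weakly, so confirm any change by staining.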